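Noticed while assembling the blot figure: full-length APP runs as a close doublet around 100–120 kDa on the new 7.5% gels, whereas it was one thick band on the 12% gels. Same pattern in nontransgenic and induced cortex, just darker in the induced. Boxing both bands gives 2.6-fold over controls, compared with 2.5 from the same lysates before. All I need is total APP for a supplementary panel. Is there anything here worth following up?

No, that is what full-length APP normally looks like. The lower band is mainly immature, N-glycosylated protein, and the upper is the mature form that has also been O-glycosylated in the Golgi. A 7.5% gel separates proteins in that range much better than a 12% gel, which compresses them into one thick band. Seeing the same pair in nontransgenic cortex fits ordinary APP maturation, and 2.6-fold versus 2.5-fold is as close as you could expect repeat blots to agree.

Boxing both bands is the right way to measure total full-length APP. Keep the box size and background subtraction consistent across lanes, use an exposure in which the induced samples aren't saturated, and normalize to your usual loading control or total protein stain. Because the two runs used the same lysates, they are technical replicates, and your n remains the number of animals.

I would show the 7.5% blot with its own quantification, keeping both bands and the nearest size markers in the crop, and put a single bracket labeled "APP" beside the pair. The legend could say, "Full-length APP migrates as a doublet, consistent with immature and mature glycosylated forms, and both bands were quantified together." With that, you can finish the figure.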